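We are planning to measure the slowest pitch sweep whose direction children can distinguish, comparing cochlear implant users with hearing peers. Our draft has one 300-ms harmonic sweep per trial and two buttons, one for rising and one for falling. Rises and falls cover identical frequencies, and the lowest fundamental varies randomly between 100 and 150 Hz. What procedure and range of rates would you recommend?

The two buttons matter more than the rates. Despite matched ranges and a random base, children tend to label high shallow sweeps as rising and low ones as falling, shifting accuracy by some 15–30 percentage points across your range. Steep falls also often get called rising, especially with implants.

Ask for the odd one out, which gets rid of most of both tendencies. Children hear a reference followed by two sweeps, one reversed, and pick the different one. Keep one frequency range within a trial, leave 300-ms gaps, change the base only between trials, and jitter each sweep by ±3 dB.

Expect thresholds near 5 semitones/s in hearing children and widely scattered around 30 with implants. One serviceable schedule for the implanted group starts with practice at 128 semitones/s until 16 of 20 answers are right. Failing that, try 256, and stop if that also fails. Then run doubling rates from 2 to 128, ten trials per rate and direction, adjusting the range afterwards.

Give both groups the three-sweep task and compare thresholds at d′ = 0.77.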